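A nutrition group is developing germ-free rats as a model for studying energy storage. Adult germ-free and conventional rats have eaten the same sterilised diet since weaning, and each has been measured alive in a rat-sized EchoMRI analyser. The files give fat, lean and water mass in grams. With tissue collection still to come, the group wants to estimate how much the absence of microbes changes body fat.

Begin with what the instrument sees. It assigns signal from the entire animal, gut contents included, to tissue classes. Schematically,

scanned fat = true fat + p × C + noise,

where C is the mass of caecal contents and p is the share scored as fat. Averaging and subtracting the groups gives

scanned difference = true difference + difference in mean (p × C).

With similar, normal caeca, the last term roughly cancels. Germ-free rodents have a much larger C, so that term can offset a real fat deficit. In germ-free mice, allow for an error of up to about half the reading.

Can we eliminate it? Body weight appears nowhere in the equation, so correcting it achieves nothing. Routine calibration does not determine p, and no constant can replace it, because it seems to vary among animals. Removing the caecum and rescanning sets C to zero but adds a dissection artefact, which can increase readings in conventional mice.

We therefore need a primary measurement that contains no C, namely the weight of the fat depots themselves.

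Caecal size could still enter through the dissector's expectations. Hence one person weighs the culled rat and removes and weighs its full caecum. Another, blind to both group and caecum, dissects and weighs interscapular brown, inguinal white and visceral white fat within predefined boundaries.

Compare these depot by depot, in grams. Any size adjustment takes the form

depot mass = intercept + group effect + slope × size.

Total body mass would bring C back, so define size as body mass minus full caecal mass. Live lean mass also serves in mice. Since depots omit some fat, the result is an index of adiposity.

The evidence is sparse and comes from mice, so its application to rats is an inference. Test the prediction by plotting scanned fat against summed depots: germ-free rats should lie higher or scatter more if the caecum interferes.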